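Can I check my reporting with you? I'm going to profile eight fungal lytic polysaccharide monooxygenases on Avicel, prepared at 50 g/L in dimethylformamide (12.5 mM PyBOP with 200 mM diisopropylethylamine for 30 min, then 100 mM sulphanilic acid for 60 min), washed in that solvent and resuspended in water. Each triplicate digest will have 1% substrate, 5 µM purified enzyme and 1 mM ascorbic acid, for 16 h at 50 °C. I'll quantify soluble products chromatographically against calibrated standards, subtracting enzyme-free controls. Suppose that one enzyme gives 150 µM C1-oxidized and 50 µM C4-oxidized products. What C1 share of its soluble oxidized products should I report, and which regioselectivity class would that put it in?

The main thing to weigh is whether blocking changes the surface enough to alter which carbon is attacked. PyBOP and base activate existing carboxyls, which sulphanilic acid converts into sulphonated amides. Avicel has few of these, very roughly one per several hundred to a thousand glucose units, so most binding sites remain ordinary cellulose. Reaction with hydroxyls should be minor, and this brief exposure to dimethylformamide and a hindered amine won't dissolve the crystals or change their form. Regioselectivity depends mainly on how the enzyme positions its copper over the glycosidic bond. Sparse charges might shift the yield, but are very unlikely to make a strict C1 oxidizer produce a quarter C4 products.

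Carryover is the next possibility. The solvent washes should remove most benzotriazole by-products, amine and sulphanilic acid, which could otherwise affect the copper or its redox chemistry. Going straight into water could leave roughly a few percent dimethylformamide in the digest, so a water rinse is sensible. Those residues would mainly affect rate or enzyme lifetime, and 200 µM product, or about 40 products per enzyme, shows that turnover occurred.

Finally, ascorbate can generate peroxide and some background oxidation, while C4 products can degrade during warm incubation or alkaline chromatography. Your blanks and calibration address much of this. Changing the class would require essentially all of one product family to be spurious, which is implausible at these amounts, and any C4 loss would only mean the enzyme is more mixed than it looks.

Report 150/(150 + 50), or 75% C1 and 25% C4, and classify it as a mixed C1/C4 oxidizer, conventionally type 3, with C1 products predominating. Specify that this is the molar share of soluble oxidized products from blocked Avicel after 16 hours, since oxidized ends remaining on the solid aren't counted.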